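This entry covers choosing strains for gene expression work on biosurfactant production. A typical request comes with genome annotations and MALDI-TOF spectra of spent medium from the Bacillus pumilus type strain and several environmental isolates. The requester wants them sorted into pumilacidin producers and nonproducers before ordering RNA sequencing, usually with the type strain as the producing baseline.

Assign every strain, including the baseline, from its own chemistry. The type strain can carry the cluster yet lack pumilacidin, and misgrouping it would undermine the expression analysis.

1. Process an established producer with every batch, so that negative results can be interpreted.
2. Sample LB, tryptic soy and glucose–glutamate cultures across about 8–72 hours, because output varies with conditions.
3. Wash cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, and analyse this separately from spent medium. Pumilacidins mainly stay on cells, while the medium commonly shows bacillibactin.
4. Record positive reflector spectra over m/z 800–3500 with cyano-hydroxycinnamic acid. Look for peaks 14 Da apart around 1050–1150, then check blanks, +22 and +38 Da adducts, and fragments, because mass alone can mislead.
5. For consistently negative strains, verify the control and the protein fingerprint to exclude procedural failure and mix-ups.
6. Label that group "not detected under these conditions," since traces remain possible, and choose the baseline from the demonstrated producers.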